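A biochemist making protein in red cell precursor lysate would assume that it emerges unmodified. In fact, the lysate's enzymes can add phosphates. In a later degradation assay, this head start helps the protein reach a protected form, so too little of it appears degradable.

Someone footprinting DNA would likewise expect a thymine substitute, aminoallyl-dU, to leave gaps in the gel ladder. For unknown reasons it is cut, giving bands that mimic exposed guanines. The shared pattern is that the procedure makes something which is then credited to the sample.

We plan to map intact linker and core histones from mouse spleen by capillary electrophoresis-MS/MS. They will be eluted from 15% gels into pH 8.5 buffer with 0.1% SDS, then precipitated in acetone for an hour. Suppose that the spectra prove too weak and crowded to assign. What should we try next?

Weak, crowded signals after a chemical treatment suggest that it may be dividing each molecule among several new forms. Match the parts:

| Case | Treatment | New form | Misreading |
|---|---|---|---|
| Translation | Lysate enzymes | Phosphorylated protein | Less degradable |
| Footprinting | Cleavage reactions | Extra fragments | More exposed |
| Histones | Acetone in base | +98 Da satellites | More proteoforms |

The satellites probably come from acetone condensation products. Acetone can also leave H1 undetectable, which neither comparison predicts. Added phosphates can be removed and extra bands allowed for, but reinterpreting a spectrum won't recover missing H1.

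Don't count on a colder or shorter precipitation. Take fresh eluate, add one-third volume of 100% (w/v) trichloroacetic acid, ice for 30 minutes, and spin. Confine acetone to two cold washes of the acidic pellet, and dry it completely before redissolving. A five-histone standard treated alongside should retain H1 and show no new +98 Da series.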